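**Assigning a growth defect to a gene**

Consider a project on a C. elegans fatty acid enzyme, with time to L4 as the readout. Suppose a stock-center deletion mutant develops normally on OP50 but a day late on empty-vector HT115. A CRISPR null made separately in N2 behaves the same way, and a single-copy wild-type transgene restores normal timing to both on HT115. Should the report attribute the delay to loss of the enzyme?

Such patterns arise when one food exposes a defect that another conceals. The defect can lie outside the listed gene: the *lev-1* deletion stock RB2355 owes its severe delay on HT115 to a background mutation in *chca-1*. A lone stock checked only on OP50 can therefore implicate the wrong gene.

Here, however, two independently derived alleles share the delay, and a wild-type copy corrects it on the assay food. That establishes the cause. Report that the enzyme is required for normal developmental timing on HT115.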